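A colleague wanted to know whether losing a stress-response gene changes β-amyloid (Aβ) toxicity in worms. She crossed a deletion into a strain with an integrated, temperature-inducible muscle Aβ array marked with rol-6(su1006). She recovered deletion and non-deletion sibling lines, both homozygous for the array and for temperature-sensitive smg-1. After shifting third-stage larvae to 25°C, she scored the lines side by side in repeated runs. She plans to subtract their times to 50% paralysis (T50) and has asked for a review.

Her planned subtraction is correct. In this assay, a reviewer should check whether one strain is a Roller while the other is marked with intestinal GFP. Rollers paralyze later even with an identical Aβ construct, so such a pairing can create or conceal apparent protection. Here, both lines inherited the same integrated array. They share its marker and integration site, as well as the smg-1 background, so the marker cannot account for a gap between them.

She should go ahead and plot the fraction not paralyzed over time, read off each T50, and calculate T50(deletion) minus T50(sibling control) for every run. The mean and spread of those differences over at least three runs answer her question. A negative value means that the deletion line paralyzes sooner, and a positive value means that it paralyzes later.

The usual immunoblot at about 24 hours after upshift, with total Aβ normalized to loading, will help show whether any shift reflects a change in Aβ abundance. Her existing control is the right one.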